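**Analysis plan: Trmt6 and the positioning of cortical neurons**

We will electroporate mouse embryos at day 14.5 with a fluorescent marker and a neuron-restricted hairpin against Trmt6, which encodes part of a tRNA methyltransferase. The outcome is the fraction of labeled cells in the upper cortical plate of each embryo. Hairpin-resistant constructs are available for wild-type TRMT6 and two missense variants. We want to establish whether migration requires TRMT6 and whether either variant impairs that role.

Positioning after an add-back reflects both what the hairpin removed and how much working enzyme the construct rebuilt. TRMT6 functions with the catalytic subunit TRMT61A, whose endogenous supply may not accommodate the added protein. TRMT6 alone could therefore fail against a perfectly specific hairpin. Our primary rescue will supply both subunits.

1. **Partner dependence.** We will express TRMT6 in cultured cells with and without TRMT61A and measure soluble and total protein. Aggregation alone, or stabilization by TRMT61A, will warn that a single construct may fail.

2. **Groups.** A non-targeting control will accompany four knockdown groups receiving empty vector, resistant TRMT6, TRMT61A, or both. All constructs will use the same neuronal promoter. TRMT61A and the pair will also be expressed without knockdown to detect overexpression effects.

3. **Dose.** We will titrate TRMT6 in small increments with TRMT61A present and adopt the lowest dose giving full rescue.

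4. **Scoring.** Brains will be collected four days after electroporation, since delays can resolve after birth. Each rescue will be compared with both knockdown and control.

5. **Interpretation.** Recovery with the pair, but neither subunit separately, will support a specific, partner-dependent requirement. Failure of TRMT6 alone will not count as proof of off-target activity. We will also check whether Trmt61a knockdown produces a similar defect.

6. **Catalysis.** We will substitute comparably expressed, inactive TRMT61A into the pair. Loss of rescue will indicate that enzyme activity is required.

7. **Variants.** These will be tested only after wild-type rescue works, with TRMT61A present and protein levels matched. Solubility and activity will be measured separately, because forced co-expression can let an unstable variant rescue.

This design rests on limited evidence from another complex, and subunit imbalance remains an inferred mechanism in neurons. The single-subunit groups will show whether TRMT6 actually needs the help.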